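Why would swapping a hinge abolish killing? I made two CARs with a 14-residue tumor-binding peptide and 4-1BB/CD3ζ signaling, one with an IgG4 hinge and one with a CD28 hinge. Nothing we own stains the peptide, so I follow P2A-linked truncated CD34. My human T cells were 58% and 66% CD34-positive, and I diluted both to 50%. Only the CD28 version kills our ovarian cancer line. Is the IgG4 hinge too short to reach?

Blot both cultures for the cytoplasmic region of CD3ζ first. CD34 can stain well while one construct's CAR barely accumulates, so your dilution may have matched cells with receptor against cells without it.

Load equal protein on a reducing gel, including untransduced cells from that donor. Look for a CAR band above endogenous CD3ζ, which sits near 16 kDa. If the IgG4 lane shows only the endogenous band, you have an expression failure: sequence the plasmid and retest without the CD34 cassette. Comparable bands make a hinge effect more plausible, although they don't prove surface display.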